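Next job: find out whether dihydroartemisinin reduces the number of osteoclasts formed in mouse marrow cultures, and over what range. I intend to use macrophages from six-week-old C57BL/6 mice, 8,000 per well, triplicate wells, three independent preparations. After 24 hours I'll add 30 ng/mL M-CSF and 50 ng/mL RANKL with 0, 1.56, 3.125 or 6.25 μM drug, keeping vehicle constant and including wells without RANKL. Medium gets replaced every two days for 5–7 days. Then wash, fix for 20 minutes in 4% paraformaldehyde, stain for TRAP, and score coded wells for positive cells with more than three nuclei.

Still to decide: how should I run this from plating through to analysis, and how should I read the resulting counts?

Osteoclast counts depend on precursor survival and proliferation as well as differentiation and fusion. Dihydroartemisinin can inhibit growth at micromolar concentrations, so cell loss could contribute, particularly at 6.25 μM. This would not invalidate a reduction in osteoclast number, but it would change the explanation. A parallel viability plate with M-CSF and each dose, together with total nuclear counts, will show whether the loss is large enough to account for the effect.

Timing could also distort counts, because mature osteoclasts merge and then die. An overgrown vehicle well can contain fewer cells than a delayed, treated well. This is mainly a late problem and is avoided by choosing the endpoint from the vehicle wells.

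Plate 8,000 macrophages per well in 96-well plates in complete α-MEM, including 30 ng/mL M-CSF from the outset because these cells depend on it. After 24 hours, add RANKL and drug with constant vehicle, keeping M-CSF in the wells without RANKL. Dilute the drug freshly at each two-day change, since it degrades in medium. Inspect daily from day four and stop all wells from a preparation together when vehicle wells contain abundant intact osteoclasts, usually on days five to seven. Wash gently, fix for 20 minutes, stain, and count TRAP-positive cells with at least four nuclei across each coded well. Wells without RANKL should contain essentially none.

Average the triplicates, giving three biological values per dose, and compare doses with vehicle using preparation as a blocking factor. Report counts and percentages of vehicle. The likeliest result is a dose-dependent decline, which supports inhibition of osteoclast formation where viability is preserved, and may reflect toxicity where it falls comparably. Report the effective tested concentrations, adding lower doses if 1.56 μM already inhibits strongly.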